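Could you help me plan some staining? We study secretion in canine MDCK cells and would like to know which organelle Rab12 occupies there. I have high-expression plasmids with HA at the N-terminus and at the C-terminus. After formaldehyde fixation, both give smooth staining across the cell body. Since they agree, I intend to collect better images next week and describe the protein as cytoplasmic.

Their agreement doesn't settle it. Both constructs produce surplus soluble Rab12, which fixative traps and which can drown out a Golgi population. Use next week's cells to drain that surplus before fixing.

1. Set up both constructs, soluble GFP and untransfected cells, with a directly fixed partner for each coverslip.
2. A day later, rinse the living cells twice in cold buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2).
3. Leave them on ice for 5 minutes in buffer plus 40 µg/mL digitonin.
4. Follow with one buffer rinse, 5 minutes in fivefold buffer, and another normal rinse.
5. Now fix, and label HA and a Golgi marker.

This recipe comes from HeLa cells and experience elsewhere is uneven, so make sure GFP leaves the cytoplasm while the Golgi stays intact. Use more digitonin if GFP stays, and less if cells detach. If HA disappears, substitute normal buffer for fivefold. Describe any Golgi signal as extraction-resistant, leaving other locations open.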